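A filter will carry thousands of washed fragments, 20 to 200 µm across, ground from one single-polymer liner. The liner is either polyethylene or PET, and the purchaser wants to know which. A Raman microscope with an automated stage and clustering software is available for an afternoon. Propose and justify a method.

Model answer: Confusing the candidates is unlikely, since polyethylene and PET have very different Raman bands.

A quick map would sort pixels by their spectra, and such sorting tends to discard the weak readings around an object's border. For microplastics this can reduce counts and especially areas. Laboratories report mixed results, so anyone needing those quantities should check them against an optical image.

This purchaser needs only a name. Rims and small fragments may well go unassigned, but every fragment is the same material, and losing some cannot turn the remainder into the other polymer.

Therefore map a well-populated field with short exposures, cluster the spectra, match the mean spectrum of the particle cluster to a library, and report that polymer.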